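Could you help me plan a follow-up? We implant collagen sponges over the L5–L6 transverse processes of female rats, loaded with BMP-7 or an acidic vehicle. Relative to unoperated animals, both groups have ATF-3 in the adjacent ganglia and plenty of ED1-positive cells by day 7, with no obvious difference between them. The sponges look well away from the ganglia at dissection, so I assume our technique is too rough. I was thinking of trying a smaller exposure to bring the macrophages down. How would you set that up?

I would leave your technique unchanged until you know how much of the response it causes. A vehicle-soaked collagen sponge can recruit macrophages to ganglia and nerves that it probably does not contact, so the gap you see doesn't clear it. Nor does ATF-3 convict your surgery. The operation alone can raise that marker just as far with less macrophage accumulation, and gentler handling might leave the sponge's contribution intact.

1. Randomize rats to surgery alone, vehicle sponge or BMP-7 sponge, with the same surgeon and exposure throughout. The first group is the essential addition. Keep unoperated animals for your baseline.
2. Harvest near day 1 for ATF-3, day 3 for inflammatory gene expression and day 7 for macrophages, which may not stand out earlier. Follow pain behavior over the same week.
3. Have someone blind to treatment count ED1-positive cells per unit area in the spinal nerve as well as the ganglion. Don't substitute CD68 qPCR, which may show only a trend where counts clearly differ.
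4. For every readout, take surgery alone minus unoperated as the operation's effect, vehicle sponge minus surgery alone as the implant's, and BMP-7 sponge minus vehicle sponge as the protein's added effect.
5. Read the two markers independently. If adding the sponge leaves ATF-3 similar but raises ED1 counts, surgical injury cannot explain everything. If surgery alone matches the vehicle sponge on both, with reasonably narrow confidence intervals, your smaller exposure is a sensible next experiment.
6. Decide whether the cells need reducing at all. Macrophages that appear as pain fades, without inflammatory gene enrichment, may be involved in resorption or healing.

This advice rests on sparse evidence with a single collagen product, so let step 4 establish the size for yours. To distinguish the collagen from the acid, add a saline-soaked sponge group. To claim that protein and sponge interact, you would also need BMP-7 without a carrier.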